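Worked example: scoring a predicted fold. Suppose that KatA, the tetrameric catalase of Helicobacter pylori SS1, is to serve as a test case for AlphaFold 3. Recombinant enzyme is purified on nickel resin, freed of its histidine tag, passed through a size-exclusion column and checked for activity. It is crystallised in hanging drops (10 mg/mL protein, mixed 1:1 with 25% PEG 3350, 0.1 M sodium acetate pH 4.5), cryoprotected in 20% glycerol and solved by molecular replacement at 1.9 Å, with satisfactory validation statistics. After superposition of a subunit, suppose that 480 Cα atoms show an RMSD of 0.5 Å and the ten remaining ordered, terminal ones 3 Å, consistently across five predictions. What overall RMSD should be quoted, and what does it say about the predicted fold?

RMSD values combine through their squares, weighted by the number of atoms. The main body contributes 480 × 0.5² = 120 Å², and the terminal residues contribute 10 × 3² = 90 Å². The overall value is therefore √(210/490), or about 0.65 Å.

Because molecular replacement takes its starting phases from a model, one might wonder whether the agreement merely reflects model bias. That would require data too weak to correct the search model. At 1.9 Å, a wrongly traced backbone would show up in difference maps and refinement statistics, and validation here is satisfactory, so the crystal structure is a sound reference.

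The ten terminal residues make up only 2% of the atoms but supply 43% of the squared deviation. Termini often shift with flexibility or crystal packing, and this local difference leaves the fold unchanged. Quote an overall Cα RMSD of 0.65 Å over 490 residues, alongside 0.5 Å for the 480-residue core. AlphaFold 3 has predicted the KatA subunit fold accurately and reproducibly.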